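## Wild-type parC can mislead

When you genotype *Mycoplasma bovirhinis* for fluoroquinolone susceptibility, it is unsafe to conclude from wild-type parC that an isolate is not a double mutant. Most Japanese field isolates carry a divergent homolog, parC′, usually alongside ordinary parC, and the Ser80 substitution often occurs only there. A clean read describes only the template that amplified.

In these isolates, a GyrA Ser83 change plus a ParC′ Ser80 change goes with high enrofloxacin MICs, about 8 µg/mL or more, even when ParC is wild type. A GyrA change alone is common and goes with lower MICs.

## Sequence three targets

Amplify gyrA, parC and parC′ separately. In Japanese isolates, expect the extra reaction to roughly double the number of double mutants you detect.

1. Extract DNA from log-phase cultures of cloned isolates, since a mixture of single mutants could read as a double mutant.
2. Use a specific primer pair for each resistance-determining region. Include the type strain PG43T for parC, HAZ2616 for parC′, and a water control.
3. A workable program with PrimeSTAR GXL is 35 cycles of 98°C for 10 s, 60°C for 15 s and 68°C for 60 s/kb.
4. Purify the products and sequence them with the same primers.
5. Score GyrA Ser83 and both homologs' Ser80. These are *E. coli* positions, corresponding to GyrA 141 and ParC 87 in the type strain.

## Why it may matter

Fluoroquinolones target gyrase and topoisomerase IV, and changes in both usually raise MICs more than a change in one. ParC′ likely acts as an alternative topoisomerase IV subunit. Its substitution could instead mark lineages carrying another determinant. Typing it is informative in Japanese isolates either way, but a lineage marker could fail elsewhere.

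## Checks and limits

In a different population, sequence parC′ from a few high-MIC and low-MIC isolates that all have a GyrA Ser83 change and wild-type parC. If Ser80 changes do not track high MICs, rely on measured MICs and look for other mechanisms.

The association applies to enrofloxacin. Flumequine MICs are generally high, with no separate low-susceptibility group. Other countries, other modern fluoroquinolones, direct clinical samples and treatment outcomes are untested. Outside Japan, assume parC′ may be present.

## The default

Sequence all three targets, and predict low enrofloxacin susceptibility from a GyrA Ser83 change plus a Ser80 change in either ParC or ParC′.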